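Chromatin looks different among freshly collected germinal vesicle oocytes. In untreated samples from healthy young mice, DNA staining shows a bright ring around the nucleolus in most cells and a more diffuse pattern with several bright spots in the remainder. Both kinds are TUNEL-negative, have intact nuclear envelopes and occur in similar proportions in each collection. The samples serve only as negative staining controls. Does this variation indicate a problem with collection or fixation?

No, these are the two normal chromatin configurations of mouse germinal vesicle oocytes.

- The bright ring is the surrounded nucleolus (SN) configuration, typical of fully grown, transcriptionally quiet oocytes.
- The diffuse pattern is the non-surrounded nucleolus (NSN) configuration, typical of less advanced oocytes that are still transcribing. Its bright spots are clusters of pericentromeric heterochromatin.

A mixture with mostly SN cells is expected from young mice, and the intact envelopes and steady proportions fit with sound collection and fixation. Both types are TUNEL-negative, so you can use them together as negative controls without sorting them or changing your protocol.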